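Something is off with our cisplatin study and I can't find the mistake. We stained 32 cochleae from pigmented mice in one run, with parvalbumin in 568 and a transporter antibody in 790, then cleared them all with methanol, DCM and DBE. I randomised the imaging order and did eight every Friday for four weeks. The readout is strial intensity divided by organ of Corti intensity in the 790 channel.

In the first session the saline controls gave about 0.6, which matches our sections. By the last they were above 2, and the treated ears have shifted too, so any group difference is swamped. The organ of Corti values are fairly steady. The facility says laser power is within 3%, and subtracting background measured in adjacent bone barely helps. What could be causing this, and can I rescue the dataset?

The likeliest cause is the wait in DBE. After one to two weeks in it, the stria develops nonspecific fluorescence at 647 and especially 790 nm, which keeps growing and can outshine real staining even though the dye survives. Your last batch waited three weeks longer, and a local artefact explains why the organ of Corti is steady and bone subtraction fails. Strial pigment fades meanwhile, so the ears can look clearer as they get worse, but the mechanism is unknown. Less likely are general tissue autofluorescence, which should also raise the spiral ligament, or a changed emission filter.

First, rescan two session one controls with the original settings. If they now read above 2, and the acquisition settings and a reference standard are unchanged, the specimens have changed. A bright stria in an equally old cochlea without primary antibody is the best confirmation. If you have none, clear some now and image them weekly.

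You may get a partial rescue. Session one is your most trustworthy data, provided it fell within a week of clearing, and session two is borderline. Randomising spreads the artefact across groups but cannot remove it, so the last two sessions' ratios don't measure your transporter. You can compare treated and control ears within sessions, with session as a blocking factor, but treat that as exploratory and show session one separately. Avoid dividing by each week's control mean, since added background would shrink the apparent effect. Cisplatin may also alter strial background, so even a within-session difference needs independent confirmation. Your organ of Corti measurements are probably usable.

I wouldn't expect fresh DBE to reverse it. The best fallback is to take some ears back through methanol to PBS, section them and restain in a channel you have shown to be clean, or to use spare contralateral ears.

Next time, stagger clearing so that every ear is imaged after the same interval, say two days and always within a week, in peroxide-tested DBE kept in full, dark vials. Stagger the staining too, or hold stained ears dark at 4°C in PBS with azide after checking that the label keeps. Alternatively, dehydrate in ethanol and clear directly in ethyl cinnamate, where signal and background stay stable for several weeks. It leaves more pigment, so check that your transporter is detectable. You could also pilot the transporter in 568, or bleach before staining with 5% hydrogen peroxide in methanol overnight at 4°C, checking unstained ears because partial bleaching can brighten melanin. Don't count on bleaching to extend storage.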